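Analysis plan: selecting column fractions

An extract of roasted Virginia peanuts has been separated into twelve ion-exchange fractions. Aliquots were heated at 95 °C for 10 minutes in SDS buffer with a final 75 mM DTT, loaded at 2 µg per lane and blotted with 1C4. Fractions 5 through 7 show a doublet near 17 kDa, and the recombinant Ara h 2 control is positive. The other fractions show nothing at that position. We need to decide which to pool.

These bands form where 1C4 binds its epitope on transferred protein, so they reflect both what a fraction contains and how it was prepared. False blanks can occur when Ara h 2 from roasted peanuts is run unreduced, even beside a positive recombinant control. Here every aliquot was heated with 75 mM DTT, which is a condition under which the antibody detects the natural protein.

The blot will therefore be read in the ordinary way. Fractions 5 through 7 will be pooled, and the rest will be recorded as having no detectable Ara h 2. No repeat blot is needed.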